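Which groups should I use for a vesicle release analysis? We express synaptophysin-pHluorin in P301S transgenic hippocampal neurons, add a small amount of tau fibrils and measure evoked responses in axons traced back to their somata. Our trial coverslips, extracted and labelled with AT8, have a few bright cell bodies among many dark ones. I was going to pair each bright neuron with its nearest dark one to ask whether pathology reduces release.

Use unseeded P301S neurons as a benchmark for those dark cells, and let an unextracted pilot determine your groups. Seeding can cause extensive diffuse and punctate AT8 labelling that extraction removes, so both members of a pair might be affected, shrinking their difference.

For the pilot, put seeded and unseeded cultures straight into detergent-free 4% paraformaldehyde. Permeabilise later, stain for AT8 and a neuronal marker, and image faint neurites at matched settings.

Clear separation means you should classify unextracted, using three groups: inclusion-bearing, early pathology and apparently unaffected. The last must stay within the unseeded baseline in the soma and every traceable process, especially the recorded axon. Try cutoffs across the unseeded 95th to 99th percentiles.

Strong staining in both conditions means two groups only, with or without inclusions, judged by MC1, pFTAA or extraction.

Score blind, compare within coverslips, and run wild-type cultures with and without seeds. This pattern rests on little evidence and other labs' findings are mixed, so test whether it appears, and tracks release, in your hands.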